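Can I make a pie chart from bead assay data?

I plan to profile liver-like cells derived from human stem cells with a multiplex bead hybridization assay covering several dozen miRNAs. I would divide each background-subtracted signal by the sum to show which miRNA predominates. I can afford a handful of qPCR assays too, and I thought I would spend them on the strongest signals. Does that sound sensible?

Best answer: Spend them first on what liver cells ought to express, such as miR-122, particularly if its bead is absent or dim. Checking strong signals cannot uncover a missing slice, and a large missing slice enlarges all the others. The nCounter human v1 panel has such a gap, still unexplained, for miR-124 in one iPS line during early neuronal induction. Your beads may be fine, but that is a reason to check.

Use two more assays on anchors, meaning miRNAs that read well by both beads and qPCR. Run the same RNA, with controls omitting reverse transcriptase. For anything that only qPCR finds, take each anchor's normalized signal and multiply it by 2^(anchor Cq − target Cq). Average the results, give their spread, and redraw the pie with that value in the total.

This presumes near-perfect doubling and similar assay and probe responses, which you should not take for granted on beads. Before naming a predominant miRNA, get the target-to-anchor ratios from synthetic RNA standard curves, and caption any added slice as estimated from qPCR.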